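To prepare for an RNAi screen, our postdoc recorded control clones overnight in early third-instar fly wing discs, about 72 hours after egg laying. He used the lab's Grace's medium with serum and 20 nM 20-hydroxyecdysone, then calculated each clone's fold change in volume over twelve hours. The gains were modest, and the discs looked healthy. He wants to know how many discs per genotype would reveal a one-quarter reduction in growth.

Settle the baseline before calculating sample size. Endpoint ratios can hide controls that stalled early, leaving little growth for RNAi to reduce. Plot hourly rates, and pilot the medium with and without adenosine deaminase at 8.3 ng/ml on freshly dissected siblings. The enzyme removes adenosine, a brake on fly cell proliferation, and reportedly helps young discs, though by an unknown amount. Try it ahead of insulin, and omit methoprene, which apparently adds nothing. If growth lasts longer, supplement every genotype and base the power calculation on the new mean and variance.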